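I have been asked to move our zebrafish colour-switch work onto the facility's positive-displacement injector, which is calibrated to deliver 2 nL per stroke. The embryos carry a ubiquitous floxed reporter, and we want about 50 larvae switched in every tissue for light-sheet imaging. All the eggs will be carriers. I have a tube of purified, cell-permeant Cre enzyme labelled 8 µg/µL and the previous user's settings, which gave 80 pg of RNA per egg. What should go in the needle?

First I must fix the mass at about 1 ng of TAT-Cre per zygote, whichever machine delivers it. Concentration is dose divided by volume, so 1 ng ÷ 2 nL means 0.5 µg/µL. That morning I will mix 1 µL of stock with 15 µL of ultrapure water on ice.

Copying the 80 pg setting would leave me with no visible switching, probably because RNA is translated again and again while injected enzyme is never replaced. Even 0.5 ng gives mainly mosaics, so any doubt about delivery should push me towards 2 ng. Heavy losses belong to doses around 10 ng, although nobody has pinned down where harm begins.

I will aim into the cell itself. Roughly two thirds of carriers should end up healthy and wholly switched, so 100 eggs will cover my 50. On day four I will look for even new colour with none of the old, alongside uninjected and mock-injected siblings. Lots may differ, and healthy but patchy larvae will tell me to double the dose.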